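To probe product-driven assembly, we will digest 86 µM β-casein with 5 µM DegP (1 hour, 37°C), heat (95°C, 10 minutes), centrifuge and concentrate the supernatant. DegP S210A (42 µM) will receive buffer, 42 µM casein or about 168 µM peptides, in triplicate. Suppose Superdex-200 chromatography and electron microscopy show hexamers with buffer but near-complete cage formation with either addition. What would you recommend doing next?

My first thought is about what the heating step removes. Boiling and spinning works on folded proteins, which expose buried hydrophobic surfaces and precipitate. DegP should largely behave that way, but β-casein is disordered and very heat-stable, so any that escapes digestion will stay in the supernatant and be concentrated with the peptides. The purity of this preparation therefore rests on the digestion.

Could leftover casein explain the cages? S210A cannot turn substrate over, and cages are held together by bound ligand, so a trace should assemble only a small fraction of the protein. Even allowing one casein to serve three to six subunits, I would need roughly 7 to 14 µM to convert 42 µM DegP. If 168 µM means total fragments, that would be a large share of the added material. If it means starting casein equivalents, roughly 4 to 8% would have to survive. Yet each protease subunit has only about 17 casein molecules to process in an hour, and the disorder that makes casein resist boiling also makes it an excellent DegP substrate. I expect little intact protein to remain, and too little to give near-complete assembly.

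I also wonder about active DegP surviving the heat and refolding. Most should pellet, and a small remainder would tend to shorten the ligands further. It could not supply enough protein to account for the cage peak.

I would read the result as showing that casein digestion products can drive cage assembly, and move on to finding which ones do it. I would fractionate the digest by reversed-phase HPLC, which will also reveal any residual casein, and identify the active fragments by mass spectrometry. Then I would titrate synthetic versions against S210A, varying length and blocking or changing the C-terminus, to test whether assembly needs PDZ1 binding, active-site binding or both on one peptide.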